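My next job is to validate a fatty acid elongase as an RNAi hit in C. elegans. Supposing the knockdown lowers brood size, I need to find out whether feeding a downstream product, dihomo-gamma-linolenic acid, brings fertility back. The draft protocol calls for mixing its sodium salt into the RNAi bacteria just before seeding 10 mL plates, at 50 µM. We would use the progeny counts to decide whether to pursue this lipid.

If I ran the salt alone and saw small broods, I could end up crossing off the very lipid these worms need. Arachidonate is my warning. When it is mixed into the food of daf-7;fat-3 worms at 50 µM, the methyl ester reduces dauer formation and the free acid gives no detectable rescue. If that difference extends to my lipid and to fertility, the choice of bottle will decide my answer. Salt and acid reach the same equilibrium in buffer, so unless the salt disperses differently in the lawn, I would expect them to succeed or fail together. Starting with the ester costs me little.

I will make a 100 mM ethanol stock of methyl dihomo-gamma-linolenate, weighing it out by its own molecular mass. Taking the dose over the agar, 50 µM in 10 mL is 0.5 µmol, so each plate's bacteria get 5 µL immediately before seeding. Vehicle plates get 5 µL of ethanol.

I need both treatments on the elongase knockdown and on empty-vector bacteria, with equal replication. I will start with synchronized larvae, keep temperature and cholesterol constant, move the adults to matching plates daily, and count their whole broods. I will also confirm that the knockdown persists on supplemented food. The number I care about is how much of the gap between knockdown and empty vector the lipid closes.

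If I can find a treatment known to restore these broods, I will include it, remembering that its success would not prove my lipid arrived. If the ester does nothing, I will try lower and higher doses and have washed worms analysed for the fatty acid and its products.

I am changing the protocol to start with the methyl ester, and I will not drop this lipid on a negative result from the salt.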